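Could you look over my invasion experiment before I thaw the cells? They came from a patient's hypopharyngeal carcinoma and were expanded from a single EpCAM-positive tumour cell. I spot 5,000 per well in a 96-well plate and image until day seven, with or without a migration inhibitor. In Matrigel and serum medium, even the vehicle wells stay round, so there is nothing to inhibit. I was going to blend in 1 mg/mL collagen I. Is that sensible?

Adding collagen I is the standard move, and its weakness is that fibroblasts in mixed tumour cultures can contract and destroy the gel in about five days. Those cultures need pure 4 mg/mL Matrigel, fed with endothelial growth medium and fibroblast-conditioned medium at 1:1. Yours descend from one epithelial tumour cell, so no fibroblasts came along. Go ahead with your collagen blend and normal medium. Confirm that the vehicle wells invade, use the same gel batch throughout, and compare outgrowth on day seven alongside a viability measurement.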